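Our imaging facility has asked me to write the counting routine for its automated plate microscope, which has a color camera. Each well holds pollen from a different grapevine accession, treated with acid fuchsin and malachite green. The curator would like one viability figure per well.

These pictures arise because every grain shows in red, while fuchsin-stained cytoplasm shows in green. Some accessions also seem to squeeze out cytoplasmic droplets, which register in green only. With a single low area limit, my 100 × green / red would run high for them, however many wells I imaged. I'll therefore size hand-picked grains on this camera, keeping red's lower limit under the smallest aborted ones and lifting green's to just under the collection's smallest viable ones. Then I'll view the rejected objects to confirm that no real grain went missing.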